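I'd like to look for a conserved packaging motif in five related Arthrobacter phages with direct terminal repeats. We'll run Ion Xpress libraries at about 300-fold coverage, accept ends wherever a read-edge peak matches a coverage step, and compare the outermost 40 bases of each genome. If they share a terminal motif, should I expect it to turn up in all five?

Look at your acceptance rule, which tests one summary of a dataset against another summary of it. A defect introduced before the two analyses part ways will satisfy that rule perfectly well. It is why different tree-building methods can unanimously put a bacterium in the wrong genus when they are all handed one faulty alignment.

Your common input is the library. Peak and step both report where its fragments stop, so missing terminal DNA would draw both inward. Your 40-base window could then miss the real terminal sequence entirely, and you would conclude that a phage lacks a motif it actually has.

So it may not turn up in all five. With this kit, a convincing peak can be about 75 bp inside the true end, even when the genome's other end is spot on. The evidence is limited and the mechanism unknown, so shifting every window by 75 won't fix it.

Regard the calls as approximate until you have run-off Sanger reads from each phage's virion DNA. For both ends, prime outward from inside the repeat, 150–250 bp from the candidate. The terminus is the base before the extra A where the signal drops by about half. Take your 40 bases from there.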